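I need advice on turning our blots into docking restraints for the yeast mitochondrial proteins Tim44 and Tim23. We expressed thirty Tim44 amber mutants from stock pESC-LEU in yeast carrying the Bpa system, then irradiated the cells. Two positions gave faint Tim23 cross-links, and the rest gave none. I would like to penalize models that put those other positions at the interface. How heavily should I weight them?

Repair the vector and repeat the cross-linking before weighting any negatives. A leucine tRNA gene starting 463 nucleotides upstream of LEU2 in pESC-LEU reportedly cuts Bpa incorporation substantially, so your blanks may conceal contacts. Delete its HpaI–SfoI segment, checking that both sites are unique, then religate, verify the junction and marker, and rebuild the mutants. The evidence is only qualitative, so compare one positive site on both backbones. Once a known contact shifts only with Bpa and UV, use remaining negatives as weak restraints, since Bpa reaches only about 3 angstroms.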